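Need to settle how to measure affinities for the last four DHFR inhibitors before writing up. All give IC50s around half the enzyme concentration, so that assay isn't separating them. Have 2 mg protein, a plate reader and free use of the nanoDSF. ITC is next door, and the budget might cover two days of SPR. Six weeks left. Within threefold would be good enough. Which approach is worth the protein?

I'd use the plate reader for a proper tight-binding analysis and keep SPR as the fallback. Your IC50s are currently just counting enzyme, but less enzyme and more competing substrate may separate them, at a cost of micrograms.

1. Titrate active sites with methotrexate, since the fits depend on the active enzyme concentration.

2. Lower the enzyme as far as the signal allows, aiming for 0.2 to 1 nM, with 100 µM NADPH and 0.01% Tween 20 to limit adsorption. Read at 340 nm for 30 to 60 minutes against enzyme-free blanks. Make dihydrofolate fresh, with DTT, and keep it dark.

3. Run twelve inhibitor concentrations around the enzyme concentration and well above it, at roughly 30, 100 and 200 µM dihydrofolate, checking that absorbance stays linear. For folate-site inhibitors, apparent Ki is Ki multiplied by (1 + S/Km), which can lift picomolar values into range.

4. Compare reactions started with enzyme against those preincubated with inhibitor and NADPH. Slow binding is common with DHFR, and the final rates must agree before you treat them as steady state. Otherwise, fit the full progress curves.

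5. Fit the rates globally to the Morrison equation, and repeat on three days with methotrexate as a benchmark. Km is low and awkward to measure, and its error passes directly into Ki, so use a value for your species and conditions.

Give this two weeks, and provisionally book SPR for week four. If apparent Ki remains below about a tenth of the enzyme concentration, treat it as an upper limit and use the booking. Run single-cycle kinetics with NADPH in the buffer and long dissociations, allowing about 100 µg of protein. If dissociation is too slow to distinguish from drift, report a limit.

I'd skip ITC, because direct titrations will probably be too steep and displacement could consume most of your stock. NanoDSF is worth an afternoon to check the ranking, but extrapolating from the melting temperature won't reliably get you within threefold.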